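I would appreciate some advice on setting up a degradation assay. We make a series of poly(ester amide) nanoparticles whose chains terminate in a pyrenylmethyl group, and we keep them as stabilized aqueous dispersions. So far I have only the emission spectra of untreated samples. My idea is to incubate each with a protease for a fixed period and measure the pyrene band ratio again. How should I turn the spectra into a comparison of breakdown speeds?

The usual approach is to take the largest fall in I_III/I_I at a fixed time as the fastest breakdown, but here both the direction and the endpoint would mislead you. Your intact particles will probably give a water-like ratio near 0.61. Cleavage pushes it up to around 0.67–0.69, after which it may sink partway back, possibly because fragments aggregate.

Record a full time course instead. Excite at 339 nm, calculate R = I(387 nm)/I(376 nm), and measure R(0) before adding enzyme. Check that the addition itself changes nothing. Sample every few minutes to begin with and then regularly until the curve flattens, always at the same temperature. Plot R(t) − R(0) beside an enzyme-free control, and order the polymers by how soon they reach their maximum.

This behaviour is established for only a few polymers, so verify your own with 2 mM NaOH for 24 hours at 37 °C. Particles persist beyond the maximum, and R gives no percentage degraded. Follow particle loss by light scattering and confirm cleavage by mass spectrometry.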